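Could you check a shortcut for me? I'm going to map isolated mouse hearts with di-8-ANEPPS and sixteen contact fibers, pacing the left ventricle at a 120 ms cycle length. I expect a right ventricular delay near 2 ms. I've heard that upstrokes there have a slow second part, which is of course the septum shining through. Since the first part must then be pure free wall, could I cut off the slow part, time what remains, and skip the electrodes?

You could end up reporting leftover timing error as free-wall conduction delay. The septum is one possible source of the slow phase, but uneven activation within the wall is another, in which case you would be discarding part of the wall's own signal. And even derivative timing, which picks out the fast phase, leaves two-phase sites about 1 ms behind electrodes. That is half your expected effect.

This plan works under either explanation. Sample at 10 kHz, keep the traces whole, and note which fibers show two phases. Calculate half-amplitude times, expecting those fibers to run about 2 ms late on average. Then time all sixteen at the maximum of the Savitzky–Golay derivative, which removes roughly half that error. If half-amplitude times are later only on the fibers you noted, that difference comes from the criterion.

Keep the electrodes. Take unipolar recordings at the same spots and time the steepest negative slope. Present both optical timings, and claim only as much conduction delay as the electrograms support.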